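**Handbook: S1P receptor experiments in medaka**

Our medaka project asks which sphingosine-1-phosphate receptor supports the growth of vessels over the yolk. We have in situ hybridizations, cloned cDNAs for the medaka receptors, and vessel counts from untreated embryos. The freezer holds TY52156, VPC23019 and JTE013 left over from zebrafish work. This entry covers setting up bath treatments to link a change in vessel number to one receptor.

1. Treat each drug's medaka target as unknown, because mammalian labels can fail in fish. In zebrafish, the S1PR3 antagonist TY52156 (100 µM) acts selectively on S1pr1, VPC23019 (50 µM) appears to block S1pr1, S1pr2, S1pr3a and S1pr5a, and JTE013 (50 µM) fails to rescue S1pr2 overexpression. These assignments have thin support and do not transfer to medaka.
2. Inject each medaka receptor's mRNA separately at the one-cell stage, adjusting the amount until a defect appears reliably. Without a scorable phenotype, there is nothing to rescue.
3. Expose every group to vehicle or a dose series of each drug, from early gastrulation until scoring. Include supposedly spared receptors, because they reveal unexpected targets. Time treatment by stage, since medaka develop more slowly than zebrafish.
4. Compare the fractions affected, and keep a drug and dose that rescue only the intended receptor's phenotype. This is the deciding test, because it shows what the drug blocks in this species.
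5. Confirm any vessel result by CRISPR knockout, since rescue does not demonstrate binding.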